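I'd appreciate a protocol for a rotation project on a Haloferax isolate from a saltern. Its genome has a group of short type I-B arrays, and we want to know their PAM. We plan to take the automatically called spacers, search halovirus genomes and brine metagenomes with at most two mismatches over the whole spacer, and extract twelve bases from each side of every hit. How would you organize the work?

Most people would start by searching with the spacer file as supplied. However, annotation can shorten a repeat and leave about eight of its bases on every spacer. Those bases alone could exceed your two-mismatch allowance. If they lie on the PAM side, the motif falls within the supposed protospacer and your flank misses it. Local alignment sometimes clips them away, but your whole-spacer rule would not.

This happens in CRISPRCasdb's annotation of a short type I-B cluster in Leptospira interrogans serovar Lai. We don't know how often it happens in other organisms, so I would work in this order.

1. Collect spacers from all arrays of the same repeat family. Keep one copy of each, since duplicates share ends for an innocent reason.

2. Put them in one orientation, using their repeats as a guide. Annotated directions can be reversed.

3. Stack them by their first bases and again by their last bases, looking for a block common to nearly all. This is the key step. Agreement between the arrays' repeats cannot replace it, because all may be shortened alike.

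4. Compare your repeat with a characterized Haloferax repeat on both strands, and see whether any shared block supplies a missing end. With only one or two spacers, let this comparison decide.

5. Keep the calls if the ends vary and the repeat is complete. A short array, a degenerate final repeat or one conserved end base is no reason to cut.

6. If there is a block, move it from every spacer into the adjoining repeat. In each array, one outermost repeat gains nothing, so extend it by the same length into the flanking DNA. I advise this because it restores the repeat, although corrected and uncorrected searches haven't been compared to establish the benefit.

7. Run your two-mismatch search with the checked spacers. Take the twelve-base flanks from those boundaries, orient them consistently and build the logos.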